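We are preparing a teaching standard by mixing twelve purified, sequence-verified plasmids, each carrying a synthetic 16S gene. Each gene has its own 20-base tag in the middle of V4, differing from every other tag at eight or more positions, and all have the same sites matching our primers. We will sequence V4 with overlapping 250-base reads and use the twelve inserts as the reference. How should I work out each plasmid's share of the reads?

You can count these directly. Short 16S reads fail to identify a reference when other candidates are identical over the bases read, as happens widely in unclustered databases. Your tube holds twelve known sequences, and each has a distinct tag inside the stretch you sequence. One region identifies them all.

Demultiplex the run, trim the primers and apply your normal quality filter. Merge the read pairs, then denoise and remove chimeras as you would for any amplicon library. Match the resulting sequences to the V4 portions of the twelve inserts. With at least eight differences between tags, an occasional miscalled base will not turn one plasmid into another.

Add up the reads assigned to each insert and divide by the total assigned to all twelve. For example, a plasmid with 5,000 of 50,000 assigned reads has a share of 10%.

Run V4 alone as planned, and put the twelve plasmid names with their read percentages on the sheet that accompanies the standard.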